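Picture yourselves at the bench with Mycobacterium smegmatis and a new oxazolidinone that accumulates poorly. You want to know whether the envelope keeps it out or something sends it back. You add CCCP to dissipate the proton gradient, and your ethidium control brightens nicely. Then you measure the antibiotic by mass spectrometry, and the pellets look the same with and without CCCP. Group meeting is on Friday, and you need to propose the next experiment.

Propose knocking down candidate transporters, and keep the proton-driven ones on your slide. You will be tempted to say that the pump must run on ATP. But a CCCP dose that works for ethidium can miss efflux of another molecule. We don't know why or how often, since the evidence covers one drug, transporter and species.

So deplete each candidate by CRISPR interference for 18–24 hours, beside a non-targeting control. Fix half the culture in 4% paraformaldehyde for an hour, then give both halves the drug. Accumulation is pellet signal divided by the product of initial medium signal and optical density, with both signals normalized to an internal standard.

Now comes the step that matters most. Divide depleted by undepleted accumulation within each half. Fixed cells cannot pump, but they keep gross envelope defects. A ratio above one only in live cells therefore suggests efflux, while a rise in both suggests leakiness. This assumes that fixation worked and that uptake and breakdown don't depend on metabolism.

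Finally, add back guide-resistant active and inactive transporter at similar levels. If only the active one lowers accumulation, you have good support for efflux.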